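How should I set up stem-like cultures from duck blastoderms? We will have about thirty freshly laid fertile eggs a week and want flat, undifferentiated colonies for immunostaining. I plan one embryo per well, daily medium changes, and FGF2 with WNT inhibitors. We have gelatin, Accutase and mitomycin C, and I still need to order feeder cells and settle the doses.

Best answer: The item to think hardest about is the one that is alive. When a culture method moves between species, it is tempting to buy whichever supporting cells are customary. But closely similar supports can differ sharply in what they sustain, and with no known mechanism, you cannot pick the winner from a catalogue.

For you, the customary purchase would be primary mouse embryonic fibroblasts (MEFs). In chicken, with your type of medium, roughly nine embryos in ten fail to give stem-like colonies on those, while most succeed on the STO mouse line. If ducks are similar, MEFs alone would persuade you that the medium is useless. That is only an extrapolation from limited chicken evidence, so let your first batch decide.

Order STO, plus some MEFs for comparison. Inactivate both STO and MEFs with 10 µg/mL mitomycin C for two hours, wash, and have both feeders on 0.1% gelatin a day before dissection. Assign half the embryos to each. Use IWR-1 and XAV-939 together, piloting their doses, with FGF2 at 4 ng/mL. After two to three days, count the embryos giving stem-like colonies, and keep the better feeder. Stain early, because even chicken cultures on STO persist for only several passages.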